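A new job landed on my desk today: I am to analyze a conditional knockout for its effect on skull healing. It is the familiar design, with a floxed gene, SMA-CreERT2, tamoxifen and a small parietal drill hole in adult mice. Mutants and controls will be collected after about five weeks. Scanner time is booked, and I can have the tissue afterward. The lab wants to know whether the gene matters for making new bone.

What catches my eye is that this Cre hardly labels the dural side, where I expect some 60% of the new bone. A single scan total would consist mostly of old skull and untargeted repair, so it could look normal despite a substantial defect.

I want injured reporter mice on our exact dosing schedule first. Wherever they show recombination, most likely the outer surface and advancing edge, new bone area becomes my primary outcome. I will write that down before seeing genotypes.

Nobody should peel either surface at harvest. I need decalcified sagittal sections through the center, stained with hematoxylin and eosin, with a constant margin starting at 0.5 mm. Density separates old from new bone poorly, so I will rely on cement lines, stain and collagen direction. Then I can outline outer, edge and dural growth, take each mouse's averages and test genotype site by site. The scans become supporting data.

I will look for losses that match the labeling. Normal dural bone would leave open whether those cells need the gene.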